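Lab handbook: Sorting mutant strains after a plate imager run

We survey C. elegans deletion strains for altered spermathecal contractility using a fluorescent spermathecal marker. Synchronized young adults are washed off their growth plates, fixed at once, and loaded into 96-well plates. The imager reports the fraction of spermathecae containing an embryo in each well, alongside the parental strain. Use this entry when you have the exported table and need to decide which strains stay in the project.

Each value comes from animals that moved freely until fixation. Movement may help clear weak spermathecae, so even a very precise normal value can conceal a defect.

1. Keep strains with elevated occupancy, because it suggests slow or failed transit.
2. Film early ovulations in the rest, immobilized alive, until exit or for 30 minutes, because restraint can reveal frequent failures.
3. Mount parental worms identically, because mounting itself can disrupt transit. Nearly all should succeed.
4. Remove only strains normal in both assays. Leave unfilmed strains unresolved, because evidence is too sparse to say how often counting misses defects.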